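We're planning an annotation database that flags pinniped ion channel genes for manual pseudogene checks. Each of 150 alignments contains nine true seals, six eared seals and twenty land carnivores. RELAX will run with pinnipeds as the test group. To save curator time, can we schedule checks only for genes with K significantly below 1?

Your filter merges distinguishable groups into one value, which lets an unresponsive part hide a responsive one. In a rubber hand illusion, for example, a wrong-sided hand reduces ownership but barely affects duplicated touch, and averaging the ratings obscures the drop. Here, one seal family could mask decay in the other, and that gene would never reach a curator.

The pooled result can even show significant intensification while one family is significantly relaxed. Build your queue from separate family runs, including internal branches, with the land carnivores explicitly set as reference and the other family unlabelled. Correct for multiple tests and flag relaxation in either. Also queue any apparent stop or frameshift, since a loss on one branch may give no significant signal.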